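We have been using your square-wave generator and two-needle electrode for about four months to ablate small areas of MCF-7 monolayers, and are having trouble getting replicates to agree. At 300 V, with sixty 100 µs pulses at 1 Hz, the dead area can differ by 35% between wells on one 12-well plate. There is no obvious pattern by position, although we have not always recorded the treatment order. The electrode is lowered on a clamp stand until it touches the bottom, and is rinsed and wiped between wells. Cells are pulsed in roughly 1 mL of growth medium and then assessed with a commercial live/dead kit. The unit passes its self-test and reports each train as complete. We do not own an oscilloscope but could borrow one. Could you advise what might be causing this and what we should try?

The likeliest cause is electrode positioning. On a clamp stand, one needle can land first or both can flex, and wiping can bend them, all of which changes the field at the cells. With the output disabled, check that the tips are parallel and level, then fit a rigid spacer and a depth stop, or use a micromanipulator. Rinse and blot instead of wiping. If your existing images show needle marks, see whether uneven marks or altered spacing go with the outlying wells.

Trains of 100 µs pulses can also coat a thin cathode (the negative needle) with bubbles that alter the field unpredictably. Not every setup does this, so watch a full train. If gas builds up, try a wider cathode, about 1.2 mm, to lower its surface field, and measure the lesion at the thin anode. The new geometry will need its own baseline.

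Next is drift while the plate is out. Growth medium cools and turns alkaline within minutes, and twelve one-minute trains leave plenty of time for both. Pipette exactly 1.0 mL of HEPES-buffered medium into each well, since depth also affects the load, and use a warm stage or let everything settle at one temperature. Randomize and record the order.

The cells and readout can also contribute. MCF-7 cells grow in islands, so use evenly confluent wells. Stain after a consistent three to four hours, because cells that will recover can take up the dead stain early on, and by the next day detachment and regrowth may shrink the lesion. Wash gently and measure the whole area lacking live stain, so that detached cells still count.

The generator is the least likely cause, but do borrow the oscilloscope, as a completed train does not confirm the voltage at the needles. Using a differential probe rated comfortably above 300 V, check that amplitude and width agree within a few percent between wells, and replace any loose leads or clips.

To separate these, run one plate with fixed positioning and one as usual, photographing each well beforehand. Tighter results on the first implicate positioning, outliers with heavy bubbling suggest gas, a trend with order suggests temperature or pH, and a link with coverage points to seeding. Variation of 10 to 15% is a reasonable target. If the voltage varies despite sound leads, send us the traces so we can investigate the unit.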